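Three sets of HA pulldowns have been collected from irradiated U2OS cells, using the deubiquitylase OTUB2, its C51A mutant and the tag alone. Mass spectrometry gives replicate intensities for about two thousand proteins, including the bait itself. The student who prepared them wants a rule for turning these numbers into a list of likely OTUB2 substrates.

Write a substrate's signal above background as B × f × r, where B is bait abundance, f is the fraction unblocked by free ubiquitin, and r is substrate retention. After bait normalisation, mutant/wild type equals (f_mut/f_WT) × (r_mut/r_WT).

Stopping catalysis may raise r, but the alanine substitution may push f towards zero. A true substrate's ratio can therefore fall well below one.

Accordingly, accept proteins enriched over tag with either bait (twofold, 5% false discovery rate), including those found only with wild type. Blocking remains an inferred mechanism, so check for mutant-specific free ubiquitin by blotting.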